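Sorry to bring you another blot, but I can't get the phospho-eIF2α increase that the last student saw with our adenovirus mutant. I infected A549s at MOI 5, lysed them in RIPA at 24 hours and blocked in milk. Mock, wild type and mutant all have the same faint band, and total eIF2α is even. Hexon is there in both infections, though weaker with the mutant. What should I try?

My best bet is the detection, since an identical faint band everywhere may be mostly background. Milk can interfere with phospho-antibodies, and plain RIPA won't protect the phosphate. Lyse on ice with fresh phosphatase inhibitors, including sodium fluoride and beta-glycerophosphate, or straight into hot SDS sample buffer. Use 5% BSA in TBST for blocking and the overnight primary at 4°C.

The quickest check is to treat uninfected A549s with 0.5 mM sodium arsenite for 30 minutes, or 1 µM thapsigargin for an hour. If that gives no clear increase over untreated cells under the new conditions, replace the antibody.

If the control works, suspect timing or dose. Phosphorylation generally builds late in infection, so collect at 24, 36 and 48 hours with matched mocks. Weaker hexon could be the phenotype itself, because phospho-eIF2α suppresses translation, but it could also mean fewer infected cells. Stain for an early protein such as DBP or E1A to distinguish these. If the mutant infects fewer cells, retiter both stocks side by side and try MOI 10 to 20.

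If matched infections still show nothing, verify the mutation by PCR or sequencing and go back to the student's original stock. Any of their old lysate would be well worth a lane, too.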